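A protein's nuclear magnetic resonance spectrum is meant to show whether it is folded. When a folded protein gathers into large particles, however, its ordered regions stop giving visible peaks and only the floppy parts register. A more dilute sample, helped by mild detergent, can reveal the fold.

A medicated gel film is meant to release a drug. If the gel breaks up slowly and carries amorphous nanoparticles of a barely soluble drug, heavier loading can lower the amount that gets out, probably through internal precipitation. In each case, the generous sample can understate what the material is capable of.

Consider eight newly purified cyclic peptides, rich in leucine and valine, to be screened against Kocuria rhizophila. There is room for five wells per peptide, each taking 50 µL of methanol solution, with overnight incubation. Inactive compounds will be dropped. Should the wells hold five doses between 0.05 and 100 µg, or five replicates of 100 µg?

The replicated design trusts the largest amount of an oily material to be the most revealing. That trust fails when crowding lowers the response, and agreement among replicates gives no warning. Here the well is the loaded film, and an unbroken lawn is the deceptively empty spectrum. A useful antibiotic could be dropped on five concordant negatives.

The dose series is the better choice. A hydrophobic peptide's zone can reach its maximum at a low dose and disappear entirely at tenfold more, instead of levelling off. How often this occurs is unknown, as is its cause, so neither detergent nor a different gel can be prescribed. Use 0.05, 0.5, 5, 50 and 100 µg in equal volumes. For each hit, follow up with twofold steps around the best dose, especially between the highest active dose and the next blank. Confirm that blank beside an active dilution of the same stock.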